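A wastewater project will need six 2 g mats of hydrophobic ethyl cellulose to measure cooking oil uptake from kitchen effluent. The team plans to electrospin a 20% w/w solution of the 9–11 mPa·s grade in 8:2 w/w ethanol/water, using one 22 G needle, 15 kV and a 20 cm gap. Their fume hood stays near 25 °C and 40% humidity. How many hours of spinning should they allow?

Spinning time equals the target mass divided by the polymer collected per hour. A milliliter of this solution holds just under 0.2 g, so 12 g takes over 60 hours at the usual 1 mL/h. Modest increases disappoint, because the jet can be erratic at 10–30 mL/h. At 150 mL/h it runs continuously and about 80% is collected, giving roughly 4 g in ten minutes. The fibers become porous, thicker and somewhat weaker.

It follows that the team should spin downward for ten minutes at each of 1, 30 and 150 mL/h, carrying on through a bad middle run and watching for pump stalls. They should then dry, weigh and microscopically examine each deposit.

Why would a faster feed calm the jet? The cause is still unknown. The cone pulls back into the needle and its tip broadens, possibly with help from gravity. The pores probably arise from evaporation and phase separation.

A wet or fused deposit means rechecking the recipe and trying 100 mL/h, then slow feeding if that fails. Given a steady jet and separate, bead-free fibers at the expected yield, they should allow three or four ten-minute runs.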